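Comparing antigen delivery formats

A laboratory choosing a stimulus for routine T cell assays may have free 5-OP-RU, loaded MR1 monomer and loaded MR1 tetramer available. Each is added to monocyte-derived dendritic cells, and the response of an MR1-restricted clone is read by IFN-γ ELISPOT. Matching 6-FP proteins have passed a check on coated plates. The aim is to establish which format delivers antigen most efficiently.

A potency ranking needs controls tested under the same conditions as the agonists. Coated plates report direct recognition, but dendritic cells take up soluble MR1 and can transfer its cargo to their own MR1. With these cells, a previously silent 6-FP tetramer may stimulate at the highest doses. This behavior is documented for a single clone and its cause is unknown, so test monomer separately as well.

Run each protein beside its 6-FP counterpart at matched concentrations, starting well below 0.1 pM and including dendritic cells throughout. Take background from dendritic cells plus T cells without reagent. Plot each control separately, since subtracting it would conceal an upturn. Where it rises, do not credit the whole agonist response to 5-OP-RU.

Next, multiply tetramer concentrations by four to express them per ligand, assuming full occupancy. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare EC50 values by an extra sum-of-squares F-test. For a control without a plateau, report where it leaves background, and keep routine doses below that point.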